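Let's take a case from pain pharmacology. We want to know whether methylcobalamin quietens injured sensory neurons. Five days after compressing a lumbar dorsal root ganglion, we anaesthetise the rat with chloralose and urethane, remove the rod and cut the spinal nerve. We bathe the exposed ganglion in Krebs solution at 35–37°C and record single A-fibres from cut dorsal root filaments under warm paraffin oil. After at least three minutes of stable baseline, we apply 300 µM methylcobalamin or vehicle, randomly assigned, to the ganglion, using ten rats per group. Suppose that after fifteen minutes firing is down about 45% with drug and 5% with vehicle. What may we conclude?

My first thought is that an exposed ganglion and a cut filament can deteriorate, through drying, cooling or fading excitability. To explain this result, that decline would have to approach 45% in fifteen minutes. Vehicle preparations undergo the same rod removal, nerve section, anaesthesia, paraffin oil and solution change, yet lose only about 5%. With random assignment, I see no reason for the drug group to deteriorate so much faster. The anaesthetics may influence baseline firing, but they too are shared.

Next I wonder what the drug solution does besides deliver methylcobalamin. At 300 µM, the compound adds negligible osmolarity to Krebs solution of roughly 300 mOsm, and should hardly shift its buffered pH. Ectopic firing is sensitive to temperature, but both solutions meet the same warmed bath. Methylcobalamin also breaks down in light, forming hydroxocobalamin, so a bright dissecting lamp could change part of what reaches the cells. I'd keep it fresh and shielded, but nothing here suggests that breakdown products account for the inhibition.

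I would conclude that locally applied methylcobalamin at 300 µM acutely reduces spontaneous A-fibre firing from compressed ganglia, by about 40 percentage points beyond vehicle. Because the spinal nerve is cut and the recorded filaments are disconnected from the cord, the action is most likely in or immediately around the ganglion. Recovery on washout would strengthen the finding. It does not yet identify a mechanism, cover C-fibres, or show pain relief at the much lower concentrations expected after ordinary systemic dosing.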